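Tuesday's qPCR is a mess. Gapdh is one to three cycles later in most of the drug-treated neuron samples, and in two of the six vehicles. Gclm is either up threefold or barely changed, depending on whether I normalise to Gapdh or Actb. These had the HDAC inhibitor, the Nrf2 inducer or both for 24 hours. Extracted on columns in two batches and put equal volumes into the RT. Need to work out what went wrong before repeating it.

The likeliest problem is unequal RNA input, since you loaded equal volumes. Two vehicles are late as well, which points to an extraction batch effect, possibly with cell loss in treated wells. But input alone would shift Gapdh and Actb together, so their disagreement suggests that treatment also changed at least one, most likely through the HDAC inhibitor.

Before repeating, sort the raw Cts and the Gapdh minus Actb difference by batch and treatment, and measure the leftover RNA. If both genes are late in one batch, including those two vehicles, blame extraction. If the gap follows the HDAC inhibitor, a reference is regulated. Low yields only in treated wells suggest toxicity and call for a lower dose. If none of that fits, check RNA integrity and run a tenfold cDNA dilution, where a shift well below 3.3 cycles indicates inhibition.

If the RNA is intact, just redo the RT in one run with equal mass, say 200 ng. Test Rpl13a, Ppia, Hprt and Tbp, and normalise to the geometric mean of the steadiest two or three. Add Nqo1 to confirm Nrf2 activation, and trust neither Gclm result until then. If you need fresh cultures, extract them together or balance treatments across batches.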